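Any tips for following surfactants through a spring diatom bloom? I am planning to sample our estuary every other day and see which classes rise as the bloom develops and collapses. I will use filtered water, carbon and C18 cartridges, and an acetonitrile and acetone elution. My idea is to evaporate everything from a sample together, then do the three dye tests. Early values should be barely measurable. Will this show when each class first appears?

Best answer: I wouldn't evaporate them together. For at least one estuary's water, that gives lower anionic, cationic and nonionic readings than assaying the two eluates individually and adding them. Cationics sometimes vanish altogether. If that happens in yours, their apparent arrival could simply be the day they finally clear the detection limit.

Use one vial per cartridge. Dry each, add about 4 mL of water, and take 1.1 mL for ethyl violet, 1.1 mL for disulfine blue and 1.5 mL for cobalt thiocyanate. Do all three tests on both vials. Subtract the corresponding procedural blanks, convert to amounts, add each pair and divide by the volume you extracted.

Anionics can still mask cationics within a vial, so describe your dates as first detections and those cationic values as minimums.

You could justify pooling by showing that pooled and summed replicates give matching, detectable, blank-corrected values. However, a match at the bloom's peak would not cover the dilute early samples you care about. Run six assays per sample from the first day.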